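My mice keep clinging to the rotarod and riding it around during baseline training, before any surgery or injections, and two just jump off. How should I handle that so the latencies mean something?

Count the first full passive rotation as a fall. Clinging is common in healthy mice, and once they're riding, you're measuring grip more than coordination. Stop the clock by hand, remove the mouse, and record whether each trial ended in a fall, rotation or jump. Video helps when several lanes are running.

If most mice cling, check the rod. About 3 cm is standard, and deep grooves or soft coverings make it easy to hold. Try a smoother or wider one, then redo all baselines.

Jumping usually means that the mouse is anxious or has learned that getting off ends the trial. Handle them for a few days, allow 30 minutes to settle in the room, and practice at 4 rpm until they walk for 60 seconds. During practice, put jumpers straight back on, so that jumping never earns the home cage. If they hop down calmly, check whether the floor is invitingly close.

Then run 4 to 40 rpm over 300 seconds, three trials daily, 15 minutes apart, for about three days or until performance levels off. Use the last day's mean as baseline.

Decide now that a clear jump earns one repeat, and that persistent jumpers leave the rotarod analysis before randomization. Balance groups on baseline latency, and keep the same scoring after surgery.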